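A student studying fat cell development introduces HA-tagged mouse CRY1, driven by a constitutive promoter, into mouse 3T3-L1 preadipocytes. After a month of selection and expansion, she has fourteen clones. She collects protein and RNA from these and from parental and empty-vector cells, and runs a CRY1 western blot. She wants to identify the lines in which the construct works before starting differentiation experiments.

Question 1. How do the signals on her blot arise?

They reflect synthesis and degradation of CRY1 from two sources, the transgene and the native gene. Added CRY1 inhibits CLOCK-BMAL1, which drives native Cry1 and the Per genes. Native synthesis falls, and loss of PER may expose both forms to faster breakdown. Total protein can thus settle below parental even when the message is up tenfold and targets are more strongly repressed. Visible rhythms are not needed for this.

Question 2. How should she identify working lines?

She should set no minimum for total CRY1 at any stage, since that could eliminate the lines she wants. She first probes for HA and advances everything with a full-length band, including weak ones. Next she loads equal amounts, separates the slower tagged CRY1 from the native form, and quantifies both and their sum, using exposures suited to faint signals. A diminished native band is encouraging.

The deciding test is Dbp qPCR on every HA-positive line, with controls grown in the same format. Using a stable reference outside glycolysis, she calculates ΔCt = Ct(Dbp) − Ct(reference), then ΔΔCt = ΔCt(clone) − ΔCt(control). Relative expression is 2^(−ΔΔCt). She also checks that PER1 and PER2 decline and BMAL1 rises.

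She ranks lines by repeatable repression and agreement with that pattern, taking cutoffs from control replicates. Lines without tagged protein or a target response are dropped. Fat accumulation must not influence selection.

Question 3. What could she conclude if a line represses Dbp but contains little CRY1?

She should measure total Cry1 mRNA to check for silencing and consider whether the tag hides the antibody's binding site. If independent lines agree, she can report increased CRY1 activity without claiming increased abundance. The evidence for reduced protein is narrow, clonal variation remains possible, and faster degradation is only a proposed explanation, which she could test by measuring half-life.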